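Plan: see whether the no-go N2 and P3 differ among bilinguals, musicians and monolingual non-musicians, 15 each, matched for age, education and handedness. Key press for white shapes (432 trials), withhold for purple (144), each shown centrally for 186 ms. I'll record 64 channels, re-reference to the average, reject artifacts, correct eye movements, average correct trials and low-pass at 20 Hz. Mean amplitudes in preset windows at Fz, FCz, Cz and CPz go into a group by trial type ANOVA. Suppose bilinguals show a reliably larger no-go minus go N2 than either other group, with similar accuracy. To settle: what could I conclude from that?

My first question is whether the rarer trials leave enough signal. If I lose roughly a quarter of the 144 no-go trials to errors and artifacts, I keep about 110, against perhaps 350 go trials. With roughly 10 µV of single-trial noise, each person's difference wave carries about 1 µV of noise, or around 0.3 µV in a group mean. A no-go N2 effect of a few microvolts is measurable, and similar accuracy should keep trial counts comparable. The N2 lasts roughly 100 ms, so the 20 Hz filter barely touches it.

Next I wonder about what else the subtraction contains. Purple trials differ in colour and rarity as well as in withholding, and the offset at 186 ms could evoke a response within the N2 window. But everyone sees the same stimuli, and the offset largely subtracts out. Colour would have to produce a frontocentral group difference of around a microvolt, and I see little reason for bilinguals to respond specially to purple. Rarity is harder to separate from withholding, which limits how I name the process.

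Timing could also matter, because go responses at roughly 300 to 400 ms put motor activity and the rising P3 near the N2. A group shift of several tens of milliseconds could alter a fixed-window mean. Nothing given suggests such a shift, and the reaction times and separate go and no-go waveforms will show whether there is one.

I could therefore conclude that these bilinguals show stronger N2 differentiation between rare no-go and frequent go stimuli than either musicians or monolingual non-musicians, at comparable accuracy. That is consistent with a difference in conflict monitoring or related attentional control that musical training does not share to the same degree. It would not establish better inhibition, since performance is similar, or that bilingualism caused the difference, since the groups were not assigned.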